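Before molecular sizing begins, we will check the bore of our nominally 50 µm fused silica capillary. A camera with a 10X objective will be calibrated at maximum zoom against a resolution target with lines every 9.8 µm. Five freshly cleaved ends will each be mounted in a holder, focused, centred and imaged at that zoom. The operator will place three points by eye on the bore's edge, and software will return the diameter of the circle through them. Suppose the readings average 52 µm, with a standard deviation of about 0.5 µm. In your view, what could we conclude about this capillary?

We could conclude that the bore is about 52 µm, roughly 4% above nominal and within the few micrometres of tolerance typical of such tubing. The five ends agree to about 1%, giving a 95% confidence interval of roughly ±0.6 µm from scatter alone, and calibration at the same zoom makes the scale trustworthy.

Another operator might place the edge slightly differently, and a consistent personal offset would not appear in that scatter. However, a focused, freshly cleaved bore has a sharp boundary, which can be located more finely than the objective's resolution of roughly 1 µm. A habit of clicking a few tenths of a micrometre to one side would shift the diameter by less than about 1 µm. Explaining the whole excess would require placing points a full micrometre into the glass on every end, which is unlikely.

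The capillary is therefore suitable, and 52 µm, good to roughly 1 µm, is the diameter to use in the sizing calculations, corresponding to a radius of 26 µm.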